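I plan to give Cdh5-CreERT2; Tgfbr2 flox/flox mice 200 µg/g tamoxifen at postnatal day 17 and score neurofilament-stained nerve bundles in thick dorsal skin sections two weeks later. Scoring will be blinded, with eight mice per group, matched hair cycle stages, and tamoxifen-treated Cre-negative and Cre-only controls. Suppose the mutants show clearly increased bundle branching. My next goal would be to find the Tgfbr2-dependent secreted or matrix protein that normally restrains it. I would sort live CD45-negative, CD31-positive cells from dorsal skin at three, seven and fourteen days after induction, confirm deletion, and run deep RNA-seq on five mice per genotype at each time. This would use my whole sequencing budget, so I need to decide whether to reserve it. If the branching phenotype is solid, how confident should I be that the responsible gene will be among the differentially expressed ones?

A solid phenotype would tell me that losing Tgfbr2 in some Cre-expressing cell increases branching. Sorting on CD31 assumes that cell is endothelial. My controls cover tamoxifen and Cre toxicity, and stage matching covers hair cycle remodelling, but none of them tests that assumption.

The driver's reputation for specificity rests largely on looking at vessels, whereas I am scoring nerves. Blood cell recombination worries me little, since P17 is long after haemogenic endothelium has gone. The nerve sheath worries me more. Perineurial cells form a junction-rich barrier and may express VE-cadherin, as related barrier cells in the meninges do, and I haven't excluded Schwann cells either. Both make matrix, respond to TGF-β and are directly placed to hold a bundle together. At 200 µg/g tamoxifen, even modest driver activity could delete the gene in them.

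If that is the cause, my sort would discard the responsible cells as CD31-negative. Worse, nothing would look wrong. I would confirm endothelial deletion and almost certainly get a plausible list of secreted and matrix genes, because those are ordinary TGF-β targets.

Even with an endothelial cause, the few vessels supplying nerves could be diluted by the other blood and lymphatic endothelium, or branching could follow leakage and inflammation without any specific restraining protein. Timing and replication concern me less, since three time points with five mice per genotype should catch a substantial, sustained change. More depth won't recover a cell type I haven't collected.

For now I would put the chance that the gene is on my list at no better than even, and that is a rough judgement. I won't commit the budget to this sort yet. First I'll give the same dose at P17 to mice carrying the driver and a Cre reporter, and examine dorsal skin bundles with CD31, GLUT1 or claudin-1, and SOX10. If labelling is confined to endothelium, I'll sequence as planned. If sheath cells are labelled, the money waits until I know which population causes the branching.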